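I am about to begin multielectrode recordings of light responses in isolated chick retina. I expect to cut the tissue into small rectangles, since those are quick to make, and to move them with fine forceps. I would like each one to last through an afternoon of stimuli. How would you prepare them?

Make each piece rounded and free of folds, carry it on a spoon, and trim off whatever the forceps have damaged once it is in the chamber. People who work with chick retina find that corners tend to launch spreading depression, and small injuries trigger it as well. The wave can quiet an entire small piece in a minute or two, so rectangles put your afternoon at risk.

A good preparation made this way responds for several hours, though that cannot be credited specifically to rounding. Make it your default, and confirm steady flash responses before collecting data.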